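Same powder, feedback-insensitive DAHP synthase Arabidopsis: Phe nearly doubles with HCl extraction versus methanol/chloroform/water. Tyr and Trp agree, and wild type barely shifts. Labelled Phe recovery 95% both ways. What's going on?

The extra Phe is most likely arogenate, converted during the HCl extraction. Arogenate is the immediate precursor of Phe and readily loses carbon dioxide and water in acid. A deregulated DAHP synthase can make it accumulate, while wild type holds too little to matter. Acid gives Phe rather than Tyr, and your labelled standard only reports losses, so it cannot reveal Phe being formed.

Your methanol/chloroform/water value is probably too high as well, possibly severalfold. Unbuffered leaf extracts are acidic enough to convert roughly half the arogenate, so both methods can exaggerate the difference from wild type.

The quickest test is to split a fresh methanol/chloroform extract from each genotype three ways. Separate the phases of one with water and two with the pH 10 buffer below. Bring one buffered upper phase to 0.1 M excess HCl for an hour at room temperature, or match your usual HCl conditions, then neutralise. Keep the others cold, and match the final salt and volume.

- If Phe is lowest in buffer and rises with acid, you have a soluble precursor. Look for arogenate at m/z 226.072 in negative mode, using HILIC, and check that it disappears with acid. It is easier to see as a second, later peak in the Phe trace, formed in the source. Integrate that separately.
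- If Phe rises only with stronger acid or heat, suspect a Phe conjugate. Search full-scan data for features that fall as Phe appears, and use the mild extraction for free Phe.
- If Phe doesn't rise, re-extract the pellet with HCl, since the precursor may have been left behind. General protein hydrolysis is unlikely because Tyr and wild type would shift too.

For free Phe, extract cold in 2:1 methanol/chloroform and spin. Per 175 µL of supernatant, add 75 µL chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase, redissolve in 80% methanol with 1 mM NaOH and inject promptly.

If the test confirms arogenate, keep the HCl data and report them as Phe plus acid-labile precursor. The difference between paired acidified and buffered aliquots estimates recovered arogenate without a standard, provided conversion has reached a plateau. A pool that large would also be interesting, as it suggests arogenate dehydratase has become limiting.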